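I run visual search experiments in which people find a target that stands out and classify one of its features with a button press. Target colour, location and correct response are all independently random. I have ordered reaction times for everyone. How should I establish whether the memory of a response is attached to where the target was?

Ask the question at several delays, because a response can appear bound to its location on the next trial and still speed responses elsewhere later.

Label each trial's relationship to its eight predecessors before cleaning the data. Enter all eight into a mixed model with response repetition, the location's earlier contents (target, distractor or empty), their interaction and colour repetition. Plot switch-minus-repeat times by lag and location category.

Decide beforehand which older lags to average and what benefit would matter. Test transfer to other locations for that average and for lag one, plus their difference. Strict binding is justified only when both exclude your threshold.

Then let three accounts compete. Replace the response terms with a sum of repetition codes (±0.5), each multiplied by λ^(lag−1) and a spatial weight. That weight is always one, one only at the same location, or exp(−distance/σ). Estimate retention λ and width σ by maximum likelihood per person, and compare AIC.

Treat late transfer as tentative until you see it yourself. Dense displays with constant distractors may show little priming past one trial.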